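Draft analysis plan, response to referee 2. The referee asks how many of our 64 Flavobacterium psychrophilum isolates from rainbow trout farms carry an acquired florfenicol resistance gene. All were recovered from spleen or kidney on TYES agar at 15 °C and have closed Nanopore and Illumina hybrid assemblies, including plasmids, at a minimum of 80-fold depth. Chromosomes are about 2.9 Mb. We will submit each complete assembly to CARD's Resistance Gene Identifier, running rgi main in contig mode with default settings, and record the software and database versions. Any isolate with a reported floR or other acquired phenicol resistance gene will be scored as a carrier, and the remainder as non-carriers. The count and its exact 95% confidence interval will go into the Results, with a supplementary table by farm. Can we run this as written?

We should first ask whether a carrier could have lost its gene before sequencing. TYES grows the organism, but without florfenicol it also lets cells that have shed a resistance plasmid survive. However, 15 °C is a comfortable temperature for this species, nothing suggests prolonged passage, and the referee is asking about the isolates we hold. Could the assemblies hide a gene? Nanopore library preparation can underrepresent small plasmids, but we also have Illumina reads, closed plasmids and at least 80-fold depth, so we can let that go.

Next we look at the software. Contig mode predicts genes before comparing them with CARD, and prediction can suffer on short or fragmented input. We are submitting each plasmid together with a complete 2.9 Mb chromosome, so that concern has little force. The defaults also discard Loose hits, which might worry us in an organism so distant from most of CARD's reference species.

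How different must a gene be before it counts as Loose? The label suggests a remote relative, but it means only that the alignment score fell below a cutoff chosen for that gene. We haven't looked at how much room the floR cutoff leaves, yet our rule turns everything beneath it into a non-carrier. So we can see that an undercount is possible, though nothing in the plan tells us whether it would affect familiar genes.

That part rests on a small amount of experimental evidence and couldn't have been reasoned out. The cutoff can be so tight that a full-length FloR with about 99% identity is classed as Loose and disappears from the default report.

We should therefore change the plan and run all 64 assemblies with the include_loose option. Most extra hits will be irrelevant, so we sort the phenicol hits by identity, starting with at least 80% identity over most of the reference and inspecting borderline cases. We also run ResFinder, keeping imperfect matches and settling disagreements by direct alignment. We count intact acquired genes known to act on florfenicol, whatever their RGI category, and report the other isolates as having none detected. The number may not change, but the defaults alone cannot support it.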